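To learn what releases a stalled kinase from its substrate, biochemists wash the pair on beads and add candidate regulators. The proteins stay together, but washing probably removes a bound ADP whose departure the regulators control, so they seem unnecessary. Any purification can keep the sturdy parts of an assembly while shedding the interesting one.

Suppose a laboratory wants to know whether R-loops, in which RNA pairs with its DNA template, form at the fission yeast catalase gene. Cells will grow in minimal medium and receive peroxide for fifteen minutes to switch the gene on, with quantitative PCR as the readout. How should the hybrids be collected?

The customary method, DRIP, also purifies first, then retrieves hybrids with the S9.6 antibody. DNA endures, like the protein pair, but newly paired RNA might escape, like the ADP. In budding yeast, DRIP can miss an acutely induced gene while detecting a constitutive one, probably because the induced hybrids are unstable. A similar false negative is worth suspecting here.

ADP can be added back, but hybrids must be caught in place. Express FLAG-tagged RNase H1, which binds them, fix the culture with 1% formaldehyde for ten minutes before pelleting, and immunoprecipitate the tag. Run DRIP alongside. Genuine signal should rise with peroxide and exceed both an intergenic site and a peroxide-treated empty-vector control.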